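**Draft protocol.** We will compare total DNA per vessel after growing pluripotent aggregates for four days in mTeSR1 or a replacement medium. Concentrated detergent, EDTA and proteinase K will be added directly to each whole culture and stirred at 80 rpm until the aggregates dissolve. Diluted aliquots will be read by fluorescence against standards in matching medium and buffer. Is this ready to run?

**Comments.** Vigorous processing precedes a claim about the whole culture. That biases a total whenever part of the target drops out before measurement. In stirred single-cell harvests after a medium change, 30–70% of cells can go uncounted despite good viability, probably because shear breaks them.

Such an error requires a fraction that escapes the assay. Here every cell is deliberately lysed, nothing is poured off, and DNA from a broken cell is exactly what is measured. The protocol can proceed.

1. Add the lysis reagents and stir until uniform.
2. Dilute and read against the matching standards.
3. Multiply concentration by dilution factor and lysate volume.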